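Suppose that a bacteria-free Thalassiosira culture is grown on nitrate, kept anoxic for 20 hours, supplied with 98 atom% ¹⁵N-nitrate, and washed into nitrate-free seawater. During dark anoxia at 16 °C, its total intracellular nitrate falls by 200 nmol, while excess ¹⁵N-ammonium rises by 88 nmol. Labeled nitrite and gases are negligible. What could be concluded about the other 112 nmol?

Consumption by bacteria is the first explanation to come to mind, but the culture contains none. The weak point is the subtraction, which takes an amount of one isotope away from an amount of both. Wherever a source retains unlabeled material, this produces a remainder even if everything follows a single route.

The 200 nmol includes any growth nitrate that survived the 20 hours, whereas the 88 nmol excludes ammonium made from it. The apparent yield of 44% is thus a lower bound, and the 112 nmol is not yet evidence of leakage or assimilation.

Starvation followed by nearly pure tracer can leave a store just half labeled, so the gap may simply be unlabeled ammonium. To decide, extract at least three washed time-zero samples, using frozen material if necessary, and determine f = ¹⁵N-nitrate / total nitrate. The true yield is 88 / (f × 200). If f were 0.5, that would be 88%, leaving only 24 nmol. Another sink should be proposed only if the corrected remainder exceeds the uncertainty, including that in f.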